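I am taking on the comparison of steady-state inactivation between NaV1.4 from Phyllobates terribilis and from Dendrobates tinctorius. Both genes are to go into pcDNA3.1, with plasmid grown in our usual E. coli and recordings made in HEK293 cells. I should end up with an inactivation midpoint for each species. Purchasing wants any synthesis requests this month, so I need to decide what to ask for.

Any gene I order to cure instability must differ from the native DNA at as many bases as possible while encoding the same protein. Both of these genes recombine in E. coli in pcDNA3.1, and standard human codon optimization leaves them unstable. Maximally divergent versions hold together and produce functional channels, though why they do is not settled.

To see whether I need the order, I'll get reference sequences straight from cDNA PCR products. Then I'll grow about ten clones per gene, both normally and at 30 °C in a strain for unstable DNA, with a stable pcDNA3.1 plasmid beside them. After scaling up, I'll digest them and sequence the clean-looking ones completely. A construct that survives either condition can stay, with every batch verified if it needs gentle growth. A rearranged control sends me back to my strain and handling.

The currents will probably be small, so I'll budget for mock transfections too. For either gene that fails both conditions with the control intact, I'll submit a divergent design, translation checked and vendor optimization off, and screen it again on arrival.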